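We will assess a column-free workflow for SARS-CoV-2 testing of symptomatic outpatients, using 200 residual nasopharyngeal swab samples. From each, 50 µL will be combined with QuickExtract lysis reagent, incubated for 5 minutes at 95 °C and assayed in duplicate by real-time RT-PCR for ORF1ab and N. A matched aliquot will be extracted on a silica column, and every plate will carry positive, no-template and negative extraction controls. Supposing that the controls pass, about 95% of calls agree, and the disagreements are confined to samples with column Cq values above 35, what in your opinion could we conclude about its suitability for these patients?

QuickExtract uses detergent-based lysis and heat to open virions and inactivate much of the nuclease activity in a swab sample. The crude lysate goes directly into RT-PCR. A silica column also removes inhibitors and usually concentrates the RNA, so the direct method puts less template into each reaction and can be expected to run a few cycles later.

Could the heating step distort the comparison, either by leaving virions intact or by degrading their RNA? The viral envelope is readily disrupted by detergent at 95 °C, and five minutes is ample for so small a volume. Some RNA will be nicked, but diagnostic amplicons are only around 100 bases long and tolerate considerable fragmentation. Any loss large enough to matter would also produce missed positives at moderate Cq values, and in your scenario there are none. Modest differences in heating time or temperature would not change the interpretation.

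Disagreement confined to Cq values above 35 is what a slightly less sensitive method should give. These samples contain few target copies per reaction, and even repeat column extractions will not always agree on them. Symptomatic outpatients tested in the first several days of illness usually have Cq values well below this, often in the teens or twenties.

You could therefore conclude that the workflow is suitable for routine testing of these patients, with a small loss of sensitivity near the detection limit. Report positive and negative percent agreement separately, with confidence intervals, because the weight of the roughly ten discordant samples depends on how many of the 200 are positive. State that very weak positives, such as those sampled very early or late in infection, may be missed, and retain the usual advice to retest when clinical suspicion remains high.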